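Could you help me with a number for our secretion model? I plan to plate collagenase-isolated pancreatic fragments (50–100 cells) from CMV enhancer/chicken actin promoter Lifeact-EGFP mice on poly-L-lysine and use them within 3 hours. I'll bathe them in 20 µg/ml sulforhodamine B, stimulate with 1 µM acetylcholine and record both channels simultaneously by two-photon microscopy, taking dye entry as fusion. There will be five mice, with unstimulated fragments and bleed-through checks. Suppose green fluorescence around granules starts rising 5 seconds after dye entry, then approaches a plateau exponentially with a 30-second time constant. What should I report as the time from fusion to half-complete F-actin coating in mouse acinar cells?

The half-time has two parts: the delay before green fluorescence rises, and the time for that rise to reach half its plateau. The second is the time constant multiplied by ln 2, or 20.8 seconds, giving 25.8 seconds in total. Whether this describes native coating depends on the reporter and the fusion marker.

Lifeact binds filaments and, at high expression, can compete with proteins such as cofilin, so it could alter exocytosis or coat growth. Unstimulated fragments would not reveal this. However, it binds weakly and exchanges rapidly, and marked disturbances are mainly associated with heavy overexpression, whereas these mice develop with functioning secretory tissues. A modest change in event number would also leave a time measured from each granule's own fusion intact. To matter, Lifeact would have to shift coat assembly itself by a substantial fraction of 26 seconds, and nothing here suggests that.

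Either signal could also lag behind the event it reports. Sulforhodamine B is small and fills a granule through an open pore in roughly a second or less, while Lifeact binds new filaments on a similar or faster timescale. These delays are small beside the measured interval and partly offset each other. Simultaneous recording removes any timing offset between channels.

The value to report is about 26 seconds from fusion to half-maximal F-actin coating, measured with Lifeact-EGFP under 1 µM acetylcholine. The model should retain the 5-second delay and 30-second time constant as separate parameters.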